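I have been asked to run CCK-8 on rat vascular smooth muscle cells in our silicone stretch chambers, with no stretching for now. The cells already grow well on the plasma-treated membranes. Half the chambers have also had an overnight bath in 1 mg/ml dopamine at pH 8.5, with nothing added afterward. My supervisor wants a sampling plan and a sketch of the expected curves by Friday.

My first impulse is to draw the coated curve on top throughout. That would be plausible if the cells could barely hold on to the control, but plasma treatment has already solved that. Here I should expect polydopamine to add early attachment and then slow division through contact. I will draw two rising curves, with the coated one higher for about half a day and lower over 24–72 hours.

A single endpoint would hide the crossing, so I need readings at 6, 24, 48 and 72 hours, seeded sparsely enough that the controls never fill up. Each blank-corrected coated value gets divided by that time's control.

I also need to explain a low value before anyone calls it toxicity. Parallel chambers will give DNA-based counts, and I expect signal divided by count to match across surfaces. Ki67 staining will test for reduced cycling. Harmless results with loose polydopamine would not settle this surface question.

Reports from different groups conflict, so my sketch stays provisional until a pilot shows the direction and size of the gap.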